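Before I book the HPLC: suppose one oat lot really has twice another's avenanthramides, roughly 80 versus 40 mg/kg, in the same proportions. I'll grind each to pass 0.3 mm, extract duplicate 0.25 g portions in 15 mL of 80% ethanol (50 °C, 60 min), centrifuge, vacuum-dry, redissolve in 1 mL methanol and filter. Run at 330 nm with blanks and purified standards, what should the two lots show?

Let's follow the material into the vial. At 80 mg/kg, 0.25 g of flour holds 20 µg of avenanthramides, and at 40 mg/kg it holds 10 µg. In 1 mL of methanol we have 20 and 10 µg/mL, divided among a few main peaks, which is comfortable for detection at 330 nm.

Now we ask whether such a small portion could distort things. Weighing to a milligram gives an error of only 0.4%. Avenanthramides are concentrated in the bran, so sampling could matter, but flour passing 0.3 mm gives us many thousands of particles per portion. Once it is mixed, we should see scatter of roughly a few percent. The small mass also helps recovery, because we have 60 mL of solvent per gram and are far from saturation.

Next, our standards skip the extraction and drying, so losses there will not cancel against the calibration. They should cancel between the lots, since both are oat flour treated identically and each should lose about the same fraction. What would not cancel is a fixed loss or a fixed co-eluting background. Even losing a full microgram from each extract would only give us 19 against 9, a ratio of 2.1. A background equivalent to 4 mg/kg would give about 1.9. We would need interference comparable to the avenanthramide peaks themselves to obscure the difference, and nothing here suggests that. Because the proportions match, differences in response between the individual compounds also drop out of the ratio.

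So we should see the same pattern of avenanthramide peaks in both lots, with each about twice as large in the richer one. The calculated contents should be near 80 and 40 mg/kg, perhaps slightly lower from incomplete recovery, with a ratio close to 2:1. We can book the HPLC.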